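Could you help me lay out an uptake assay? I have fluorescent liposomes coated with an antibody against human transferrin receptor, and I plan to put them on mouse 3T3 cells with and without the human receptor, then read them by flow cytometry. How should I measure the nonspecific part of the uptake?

Block the parental cells before treating them as background. An EGFR-targeted herpes virus infects hamster J cells in a blockable way, probably through hamster EGFR, so check for a similar risk with your liposomes.

Give both lines no antibody, excess free targeting antibody, or equal isotype antibody. If only the targeting antibody lowers parental uptake, report that portion as specific, probably through the mouse receptor. If both do, suspect a nonspecific antibody effect. If parental uptake holds steady while the blocker works in engineered cells, keep it as background.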